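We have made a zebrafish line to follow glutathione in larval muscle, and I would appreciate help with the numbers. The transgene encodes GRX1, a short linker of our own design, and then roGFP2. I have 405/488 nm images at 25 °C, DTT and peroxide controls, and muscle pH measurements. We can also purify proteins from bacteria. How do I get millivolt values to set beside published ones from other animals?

Measure the midpoint of your exact fusion first. Glutaredoxin's being a catalyst does not guarantee the free sensor's value, because attachment can alter disulfide stability. An N-terminal GRX1 can lower it to around −290 mV, so assuming −280 mV could make your muscle appear 10 mV too oxidizing. The evidence is sparse, and your linker may behave differently.

Purify the fusion and free roGFP2, and incubate them in parallel for 2–3 hours across degassed reduced/oxidized DTT buffers at pH 7.0 (standard potential −323 mV). Convert background-corrected ratios using OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], with k equal to oxidized/reduced intensity at 488 nm. Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)], and keep any reproducible gap between the proteins.

Next, calculate larval OxD using endpoints and k from the larvae. Insert your fitted midpoint and subtract 59.16 × (pH − 7) mV, relying only on readings of roughly 10–90% oxidation. Publish the midpoint and pH, and check which construct and midpoint each paper used before comparing.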